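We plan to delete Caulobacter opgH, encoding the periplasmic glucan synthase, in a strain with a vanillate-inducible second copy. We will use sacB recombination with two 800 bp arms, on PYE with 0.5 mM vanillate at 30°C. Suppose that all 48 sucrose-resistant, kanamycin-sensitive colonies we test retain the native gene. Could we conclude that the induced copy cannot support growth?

Broken sacB is the customary suspect, but kanamycin sensitivity indicates that your colonies would have lost the plasmid.

My concern is that you would be inferring an inability to grow from a failure to be recovered. A new mutant must also withstand the procedure that creates it, so conditions can exclude a genotype that they would later sustain.

OpgH depletion strains behave this way. They grow normally in PYE with inducer, yet building them there can fail, probably because low osmolarity taxes their envelopes during transformation and selection. You could end up rejecting a copy that complements well.

So no, and I would change the medium before picking more colonies. Use M2G with 0.5 mM vanillate for every liquid and plate step, allowing three to five days per plating. Screen about 24 candidates with primers outside the arms. Finding none would put the frequency below about 12%, and finding none in M2G would be your reason to examine complementation.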